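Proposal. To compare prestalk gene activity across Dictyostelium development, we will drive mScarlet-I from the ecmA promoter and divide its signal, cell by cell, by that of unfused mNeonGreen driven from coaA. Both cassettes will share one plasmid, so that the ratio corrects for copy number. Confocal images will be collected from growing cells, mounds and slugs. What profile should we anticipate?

Review. Everything here rests on a reference staying steady while the cells change identity. A steady promoter governs only how a protein is supplied. If differentiation hastens its removal, the denominator shrinks and every ratio rises.

You should see a real increase in red signal toward the slug's front. But if the green reference fades, induction will be exaggerated, weak red signal at the rear may look substantial, and many cells may have too little green to give a usable ratio.

There is particular reason to expect trouble from this reference. In Dictyostelium, mNeonGreen with nothing attached to its C-terminus can be bright during growth and visible in very few slug cells. The suggested cause is degradation, and coaA does not prevent the loss. The evidence is limited and other groups' findings are mixed, so it needs checking in your strain.

In a fusion I would place mNeonGreen before its partner. For a freestanding reference, replace it with Achilles, using 488 nm excitation and a GFP emission filter. First compare the two in otherwise identical plasmids, measuring growing cells and the anterior and posterior of about ten slugs each at fixed settings. Report median slug intensity over median growing-cell intensity, after background subtraction, and confirm that Achilles is steady enough before dividing anything by it.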